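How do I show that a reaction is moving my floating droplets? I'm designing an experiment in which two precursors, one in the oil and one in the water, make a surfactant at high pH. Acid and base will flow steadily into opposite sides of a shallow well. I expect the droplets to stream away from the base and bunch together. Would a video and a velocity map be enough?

Repeat the experiment with each precursor left out in turn, keeping the same feeds and depth. Streaming away from the base looks like surfactant-driven Marangoni flow, but direction cannot settle it. There is an amine-aldehyde emulsion in which opposed 2 M feeds, over a layer about a millimetre deep, produce two vortices turning away from the base inlet even when the product cannot form. Its droplets cluster only with both precursors and base.

So give each video three separate entries: flow pattern, average speed over a fixed window such as 120 s, and degree of clustering. If the pattern remains without product, your surfactant does not explain it. If circulation stops or slows substantially in both controls, the product contributes. If only one control changes, look at the precursor you removed.

Turning the pumps off won't substitute, as that removes the base supply and the feed-driven flow together. Diluting the feeds isn't a guaranteed cure either. Add the two omission runs, and claim only the behaviour that clearly diminishes in both.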